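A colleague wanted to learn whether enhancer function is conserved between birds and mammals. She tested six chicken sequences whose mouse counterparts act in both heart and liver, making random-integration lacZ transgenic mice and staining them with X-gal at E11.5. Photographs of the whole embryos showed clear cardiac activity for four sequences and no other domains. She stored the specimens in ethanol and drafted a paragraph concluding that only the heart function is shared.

The draft risks reporting an evolutionary difference where there is only a difference in visibility. An enhancer working in both organs can pass for heart-only from the outside, with nothing doubtful about the photograph. The probable, though unproven, reason is that the liver is naturally coloured and pressed against the underside of the heart.

Because her conclusion rests on liver negatives, she should section embryos for all six sequences, beginning with the four cardiac ones. In a larger panel, fetal liver accessibility would also earn priority. She must embed by way of ethanol and increasing proportions of paraffin, with no xylene. That solvent can strip the X-gal deposit and appear to confirm her claim.

She should then read 5 µm sections of heart and liver in bright field, without counterstain for the signal and with haematoxylin and eosin for anatomy. The cardiac stain should persist, and nontransgenic liver should be blank. Blue within liver cells on two or more sections, reproduced in three independent embryos, would add a liver domain while leaving the heart result intact. Meanwhile, she can claim only "not detected in whole mount".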